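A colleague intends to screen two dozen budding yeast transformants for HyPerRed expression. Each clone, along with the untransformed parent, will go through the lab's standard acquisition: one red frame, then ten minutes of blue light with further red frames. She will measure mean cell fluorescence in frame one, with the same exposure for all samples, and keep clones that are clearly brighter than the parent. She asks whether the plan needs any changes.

The only frame being scored is taken before the blue light comes on, and that makes raw fluorescence a sound basis for this screen.

The later frames would need more care if she were using them to follow peroxide. During continuous blue exposure, HyPerRed in budding yeast keeps its brightness for a couple of minutes and then loses it even while peroxide accumulates, with bleaching the likely reason. For that purpose, each cell is normalized to its starting value and divided by the mean normalized signal of peroxide-insensitive C199S cells at the same time and intensity.

Nothing that happens during the ten minutes can alter an image already recorded, however. Her question is also just whether each clone makes the red probe, and the parent imaged at the same exposure shows what a cell without it looks like. A C199S strain would add nothing, and normalizing to the starting value would erase the very differences she is looking for.

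The plan is approved as written. She should pick the expressing clones from frame one.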